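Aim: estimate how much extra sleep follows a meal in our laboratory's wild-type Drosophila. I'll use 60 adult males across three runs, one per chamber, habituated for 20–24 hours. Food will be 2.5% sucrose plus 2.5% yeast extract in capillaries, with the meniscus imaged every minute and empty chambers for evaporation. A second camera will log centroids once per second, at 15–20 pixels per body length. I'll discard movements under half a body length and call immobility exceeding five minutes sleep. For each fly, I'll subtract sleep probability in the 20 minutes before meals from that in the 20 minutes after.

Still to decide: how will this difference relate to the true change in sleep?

Centroid tracking can mistake grooming or quiet wakefulness for sleep. Any error shared by both windows cancels on subtraction, so the concern is extra stationary wakefulness after eating. To create a false bout, the fly must stay within roughly 8–10 pixels for over five minutes. Grooming usually comes in much shorter episodes, interspersed with walking, so it is more likely to pad the start of a real bout than to invent one. That would push the difference up modestly.

The fly is necessarily awake at the meal, which depresses sleep at the adjoining edge of both windows. Provided I score bouts from their first immobile second and exclude the feeding minutes, this applies to both sides. Pairing within flies also removes individual baselines, and circadian drift over 40 minutes is mostly small.

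The difference should therefore be a reasonable estimate of the change from pre-meal to post-meal sleep, perhaps slightly high. Each 0.1 increase in probability represents two extra minutes of sleep in the 20 minutes after eating.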